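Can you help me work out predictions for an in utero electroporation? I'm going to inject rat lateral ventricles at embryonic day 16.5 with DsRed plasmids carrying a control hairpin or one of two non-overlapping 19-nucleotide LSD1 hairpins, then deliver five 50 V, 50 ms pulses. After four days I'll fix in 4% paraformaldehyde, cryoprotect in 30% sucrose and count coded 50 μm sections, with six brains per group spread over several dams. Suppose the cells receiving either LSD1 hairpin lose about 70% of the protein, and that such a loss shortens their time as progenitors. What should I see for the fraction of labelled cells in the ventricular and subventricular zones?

Let's put the clocks side by side. We have 96 hours, of which knockdown takes roughly 24–48. Rat cortical progenitors cycle in roughly 15–20 hours, leaving two to four cycles for earlier exit to show. Plasmid dilution over so few divisions should leave most cells detectable.

Could migration hide the effect? Newborn neurons linger in the subventricular zone for about a day or more, so the latest departures from the cycle will still count there. Earlier ones have time to move on, while controls should retain a sizeable population in these zones. That lag softens the difference without erasing it.

We might also be silencing partly matching genes. However, two non-overlapping hairpins with different seeds would each need an unintended effect large enough to mimic or cancel LSD1 loss. That is unlikely, and agreement between them would be good evidence of specificity.

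At embryonic day 20.5, we should therefore see a smaller fraction of DsRed cells in the ventricular and subventricular zones with either LSD1 hairpin than with the control, and correspondingly more in the intermediate zone and cortical plate combined. The two hairpins should give similar reductions, though 70% knockdown need not mean a 70% fall.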